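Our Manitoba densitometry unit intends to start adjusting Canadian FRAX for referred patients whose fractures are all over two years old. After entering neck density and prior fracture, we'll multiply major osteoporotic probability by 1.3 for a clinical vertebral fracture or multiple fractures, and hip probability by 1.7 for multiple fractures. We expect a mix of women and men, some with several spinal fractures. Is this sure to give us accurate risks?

Most people would tick prior fracture and accept the output, which in your population underestimates risk for exactly those histories. Your plan is the right one. Expect it to bring average predictions within about 10% of observed risk.

That is no guarantee for each patient: the hip factor is less precise, men's estimates are less certain, and two fractures are pooled with five.

Count only clinically diagnosed, low-trauma fractures outside the skull, cervical spine, hands, ankles and feet. Give hip fracture no extra factor of its own. Your patients with several clinical spinal fractures meet both criteria, so the first thing to try is 1.3 applied once for major fracture, alongside 1.7 for hip.

Check that subgroup in follow-up records. Estimate its ten-year fracture incidence, treating death as a competing risk, and divide by its mean adjusted probability. A ratio near one means the adjustment fits. Repeat this for men.

Go ahead with the multipliers, and keep the original scores on file for that check.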